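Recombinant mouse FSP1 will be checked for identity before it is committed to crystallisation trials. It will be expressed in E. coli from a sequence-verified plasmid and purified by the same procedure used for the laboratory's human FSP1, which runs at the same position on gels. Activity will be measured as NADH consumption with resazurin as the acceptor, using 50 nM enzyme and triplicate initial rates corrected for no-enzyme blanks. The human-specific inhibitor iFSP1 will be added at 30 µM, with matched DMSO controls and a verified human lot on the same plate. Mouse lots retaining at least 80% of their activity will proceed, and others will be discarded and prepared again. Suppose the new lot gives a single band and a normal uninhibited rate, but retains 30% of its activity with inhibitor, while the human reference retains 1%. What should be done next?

Retaining 30% fails the written rule, but making the protein again helps only if something went wrong with this lot. The single band cannot distinguish the species, and the normal rate shows only that the enzyme works. A straight swap with human protein fits poorly, because that should retain about 1%, like the reference on the same plate. Solvent effects and background NADH loss are covered by the matched controls and blanks.

Could human enzyme have carried over during purification? If mouse FSP1 were completely resistant, about 70% of the activity would have to be human. With similar specific activities, that means most of the protein in the tube, far more than residue on a column should contribute. A major mix-up of cultures or fractions remains possible, but is unlikely with a verified plasmid.

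The rule also assumes that a human-specific inhibitor spares the mouse enzyme at 30 µM. That is 600 times the enzyme concentration, so even weak binding could affect all the protein. For simple inhibition, 1% remaining puts the human half-inhibitory concentration near 0.3 µM, though so small a residual is imprecise. Retaining 30% puts this lot near 13 µM. A roughly fortyfold preference could easily earn the label human-specific, and I have no verified mouse lot showing that 80% is attainable at this dose. If pure mouse protein behaves this way, every replacement will fail too, and I will keep discarding good material.

The two explanations separate at lower doses. At 3 µM, the human reference should retain about 10% and a uniformly less sensitive enzyme about 80%. A mixture would already be down to about 36%, then level off near 30% as the dose rose.

I think this is probably good mouse protein, but one concentration cannot establish that. I will hold the lot and titrate iFSP1 from about 10 nM to 30 µM beside the human reference. If it gives a single curve shifted well to the right, I will confirm its intact mass and proceed to crystallisation.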